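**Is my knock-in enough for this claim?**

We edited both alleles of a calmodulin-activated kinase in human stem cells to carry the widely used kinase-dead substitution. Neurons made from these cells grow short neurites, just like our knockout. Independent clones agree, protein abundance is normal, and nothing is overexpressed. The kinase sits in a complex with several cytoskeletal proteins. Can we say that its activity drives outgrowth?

**Best answer**

Most people would confirm this with another active-site knock-in, but both substitutions could distort the protein or disrupt its complex. Normal endogenous expression does not exclude that.

Instead, block activity through another domain. Edit one calmodulin-contact residue, sparing autoinhibition, and verify normal abundance and loss of activity in your neurons. Check carefully, because the catalytic site remains intact.

If that inactive allele supports outgrowth, catalysis is probably dispensable despite your first result. If it also fails, dependence becomes more plausible without being proved. For now, report the question as unresolved.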